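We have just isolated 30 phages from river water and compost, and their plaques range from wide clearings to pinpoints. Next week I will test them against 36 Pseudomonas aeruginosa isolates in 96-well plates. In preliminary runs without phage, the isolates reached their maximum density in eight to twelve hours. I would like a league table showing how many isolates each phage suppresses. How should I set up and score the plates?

Score every pair over the same 24 hours from infection. The customary virulence index ends at the control's stationary phase, so a broad-range phage that begins lysing at hour 14 would land at the bottom of your table.

Add about 0.1 phage per cell to 200 µL of exponential culture at OD600 0.1, include replicate phage-free wells for each isolate, and read every 15 minutes. Calculate R as the infected 0–24 hour curve area divided by the matching control area. Rank phages by their number of isolates with R below 0.8, checking that this threshold clears control noise. Beside each hit, give the time its cumulative ratio first fell below 0.8 as its speed.

Late lysis is documented for very few phages, so rescore at the plateau and view the changed calls to see whether yours show it. Extend a pilot if cultures are still declining against controls at the end.

Verify hits with purified dilutions, trying 0.3% top agar for the pinpoint formers, and sequence early to eliminate temperate candidates.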